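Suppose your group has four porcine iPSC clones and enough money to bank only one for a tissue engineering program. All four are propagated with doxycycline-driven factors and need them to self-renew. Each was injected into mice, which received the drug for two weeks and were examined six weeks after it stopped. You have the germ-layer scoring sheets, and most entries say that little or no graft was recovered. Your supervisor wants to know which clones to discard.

You cannot discard any on those scores, because the schedule itself could have produced the blanks. Such grafts may stay dependent on doxycycline and lose half their diameter within a week without it.

Repeat the assay, inducing until tumors get near 10 mm, inside welfare limits. Think seven weeks or so. Then withdraw, measure each day, and collect a week later, earlier if they halve or hit 5 mm. You can already look for donor-derived markers of all three layers. The timing is thinly supported, so check each clone's shrinkage before you rank them.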